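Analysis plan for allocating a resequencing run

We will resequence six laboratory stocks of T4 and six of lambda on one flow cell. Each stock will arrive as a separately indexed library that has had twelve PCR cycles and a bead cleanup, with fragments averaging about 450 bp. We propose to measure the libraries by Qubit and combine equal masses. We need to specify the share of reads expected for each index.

Each index will be expected to receive about one twelfth of the reads, with no adjustment for T4.

An adjustment would deserve thought if we were mixing native genomes before library preparation. Native T4 has glucosylated hydroxymethylcytosine, and when pooled by Qubit it yields approximately two to three and a half times its planned share through single-stranded ligation. Our measurements, however, will be made after PCR. By then almost every molecule is a copy containing ordinary cytosine, and shearing and ligation are already over. Whichever step produces the native DNA's excess, it cannot distort this pooling.

We will convert concentrations in the standard way, taking nanomolar concentration as ng/µL × 1,000,000 divided by (660 × mean fragment length in bp). Because the lengths are alike, equal masses will supply nearly equal numbers of molecules. Uneven index counts will be handled as routine variation in pipetting or library quality.

We will therefore combine 20 ng of each library by Qubit and dilute the pool to the usual loading concentration.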